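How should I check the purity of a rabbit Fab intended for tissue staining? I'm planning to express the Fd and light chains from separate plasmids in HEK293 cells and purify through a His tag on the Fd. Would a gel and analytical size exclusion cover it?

Add non-reduced intact LC-MS, and search for the calculated masses of both Fd–light and Fd–Fd. Certain humanized heavy chains are secreted from transient CHO cultures as disulfide-linked homodimers, even alongside light chain. For a rabbit sequence in HEK293, treat that as a risk to check. Such a dimer would carry your tag and mimic Fab, at about 50 kDa intact and 25 kDa reduced. An Fd–Fd peak reveals it, while Fd–light alone supports Fab within the detection limit. Get that spectrum before calling your staining reagent pure.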